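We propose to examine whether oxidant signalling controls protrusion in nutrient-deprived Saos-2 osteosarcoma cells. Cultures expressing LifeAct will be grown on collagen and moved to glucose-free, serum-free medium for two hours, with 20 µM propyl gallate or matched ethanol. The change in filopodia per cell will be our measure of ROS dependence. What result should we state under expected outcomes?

Review. Any prediction here assumes that you know what the antioxidant leaves in the medium. Some compounds dispose of one reactive species by producing a longer-lived, more mobile one. Where the latter is the cue that cells follow, treatment can sustain or amplify the behaviour under study.

Propyl gallate probably belongs in this group, acting as a superoxide dismutase mimic that converts superoxide outside starved cells into H₂O₂. In U2OS cells, your dose increases starvation-induced filopodia, even though the response depends on peroxide. The evidence is limited to that line, so for Saos-2 I would suspect a rise without promising one. A fall remains possible if other oxidants, such as lipid radicals, are responsible. As written, you would take an unchanged or higher count as ROS independence, and might abandon a correct hypothesis.

Please attach your prediction to H₂O₂ itself. State that, if extracellular peroxide mediates the response, catalase should suppress it and added peroxide should reproduce it in fed cells. Begin near 0.2 mM H₂O₂ for two hours, titrate to an effective nontoxic dose, and verify that catalase, initially 60 µg/mL, blocks that dose. Then compare starvation with and without the enzyme. Retain propyl gallate as a supporting experiment in fed cells, starved cells and starved cells with catalase, predicting that catalase will cancel any enhancement.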